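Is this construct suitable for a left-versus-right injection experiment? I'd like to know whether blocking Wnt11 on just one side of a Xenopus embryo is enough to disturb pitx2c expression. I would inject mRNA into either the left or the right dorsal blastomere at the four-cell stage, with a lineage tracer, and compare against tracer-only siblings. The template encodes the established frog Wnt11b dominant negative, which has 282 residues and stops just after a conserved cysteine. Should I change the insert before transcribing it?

Your insert is the frog protein at its proven length, going into the animal where it already works. Endpoint trouble arises when that cut is transferred to another protein by alignment. Human WNT11, for example, is a weak inhibitor in mRNA-injected Xenopus embryos at the corresponding 283 residues and a stronger one at 271. You are making no such transfer, and trimming 12 residues from frog Wnt11b actually reduces its activity in these embryos. Transcribe the 282-residue construct as it is and do your one-sided injections.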